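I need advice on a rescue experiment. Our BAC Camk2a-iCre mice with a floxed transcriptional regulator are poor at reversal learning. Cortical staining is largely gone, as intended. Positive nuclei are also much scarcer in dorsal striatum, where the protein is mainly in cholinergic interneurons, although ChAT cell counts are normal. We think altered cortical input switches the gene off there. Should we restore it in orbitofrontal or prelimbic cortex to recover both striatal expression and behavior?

Establish the responsible cells before choosing either. Your driver itself recombines in roughly four fifths of striatal cholinergic interneurons, so direct deletion probably explains the missing nuclei, and cortical rescue cannot restore an excised striatal gene. That estimate is thinly supported, so confirm it with a reporter cross stained for ChAT. Either population could cause the learning deficit. Compare cortical re-expression with local re-expression in striatal cholinergic cells, and test cortical viral Cre in floxed mice. ChAT-Cre alone would leave ambiguity if basal forebrain cholinergic neurons also express your gene.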